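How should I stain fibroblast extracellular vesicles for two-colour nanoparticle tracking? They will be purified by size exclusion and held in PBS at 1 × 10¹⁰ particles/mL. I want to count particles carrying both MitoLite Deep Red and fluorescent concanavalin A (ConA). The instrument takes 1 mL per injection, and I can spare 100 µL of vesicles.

Best answer: You are asking two probes to work on the same tiny object. Even with different targets, one can hinder the other's access or dim its light, and a particle that falls below the detection threshold is counted as negative.

With your pair, MitoLite is the known casualty. Adding ConA at the same time can nearly abolish its signal, though nobody has shown whether obstruction or quenching is responsible. You would miss the double positives you want to count.

So give MitoLite a head start. Titrate each dye alone, avoiding saturation and any particles in dye-only blanks. Add 1 µL of MitoLite working solution to 10 µL of vesicles and leave it in the dark at room temperature. One hour is a reasonable guess. Add 1 µL of ConA without washing, continue to about two hours in total, and dilute to 1 mL with PBS.

Run matched single stains too. In each channel, divide the fluorescent count by the scatter count, and compare that fraction between dual and single stains. If the loss exceeds replicate variation, try a longer first incubation or less ConA.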